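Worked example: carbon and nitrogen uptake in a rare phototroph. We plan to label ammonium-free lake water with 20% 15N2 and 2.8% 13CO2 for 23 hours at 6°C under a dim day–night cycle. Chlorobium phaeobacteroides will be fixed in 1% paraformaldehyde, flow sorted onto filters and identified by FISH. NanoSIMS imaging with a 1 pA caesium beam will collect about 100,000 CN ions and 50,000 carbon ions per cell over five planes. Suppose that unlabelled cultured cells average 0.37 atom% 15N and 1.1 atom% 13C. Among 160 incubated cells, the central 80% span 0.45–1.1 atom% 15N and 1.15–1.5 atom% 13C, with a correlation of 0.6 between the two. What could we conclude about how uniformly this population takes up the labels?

Imagine we report uneven uptake and turn out to be wrong, even though the unlabelled cells averaged natural abundance. That average cannot reveal ion-counting scatter, which could make identical cells look different, so let's calculate it.

At 0.75 atom% 15N, 100,000 ions give us about 750 heavy counts. The square root is 27, or 0.027 atom%, so identical cells would have a central 80% span of roughly 0.07. We see 0.65, making noise about 1% of the variance. For carbon, about 650 heavy counts give an error of 0.05 atom% and a span of 0.13. We see 0.35, so noise supplies roughly 15% of the variance. Independent counting errors would also weaken the correlation rather than create it.

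Could fixation and FISH be responsible? They dilute the label, but we would need severalfold differences in dilution between identically treated cells, which is unlikely.

We can conclude that uptake is truly uneven, and that cells fixing more nitrogen tend to fix more carbon. Subtracting natural abundance gives 0.08–0.73 atom% excess 15N, roughly ninefold, and 0.05–0.40 excess 13C. We should avoid quoting a precise fold range for carbon, because its lower end is only about one counting error above background.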